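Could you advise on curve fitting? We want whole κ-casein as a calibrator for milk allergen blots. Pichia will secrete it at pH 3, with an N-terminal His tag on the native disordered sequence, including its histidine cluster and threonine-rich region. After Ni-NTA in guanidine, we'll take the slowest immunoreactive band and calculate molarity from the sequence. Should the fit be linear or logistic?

Either fit assumes that a band's position tells you what it contains, yet different products can migrate alike and be counted as the intended one. Reverse transcriptase assays suffer from this when jumps to the wrong template give DNA of the expected length. Your band might lack whole epitopes, so you would overstate how much complete allergen the calibrator supplies.

Pichia can cut κ-casein and O-mannosylate it so heavily that a fragment runs well above the intact mass. Tagless pieces also survive nickel purification in guanidine, probably through their own histidines. Before choosing a fit, probe that band for the tag, read its start by Edman degradation, and check the far end using a C-terminally tagged construct. Calculate molarity from the full sequence only with evidence for both ends.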